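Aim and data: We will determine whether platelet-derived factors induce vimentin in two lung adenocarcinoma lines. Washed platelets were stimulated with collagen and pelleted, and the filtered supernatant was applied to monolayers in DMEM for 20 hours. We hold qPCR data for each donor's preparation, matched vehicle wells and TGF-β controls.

Planned analysis: Calcium in DMEM is a concern when intact, resting platelets are added, because they may activate before arriving at the monolayer and induce less vimentin. Our cultures received only supernatant from platelets that had already secreted their contents, so no EGTA titration is needed. We will analyze the existing data by subtracting reference-gene Ct from vimentin Ct, then subtracting the matched vehicle value to obtain ΔΔCt. Treating donors as replicates, we will compute means and confidence intervals on that scale and present fold changes as 2^(−ΔΔCt) beside each line's baseline expression.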